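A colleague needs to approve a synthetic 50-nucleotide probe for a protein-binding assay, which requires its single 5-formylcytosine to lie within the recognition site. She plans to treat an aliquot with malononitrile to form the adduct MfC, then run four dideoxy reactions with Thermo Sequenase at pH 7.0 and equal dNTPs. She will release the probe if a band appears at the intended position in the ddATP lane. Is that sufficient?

Most people would look in the ddATP lane first, and perhaps add dATP to help, since MfC is known to read as T. However, this enzyme puts both A and G opposite the adduct and pauses after adding A. A band can therefore appear without any dideoxy termination, and more dATP encourages it. An ordinary T would also pass her test, while the ddGTP termination that MfC gives could suggest C.

She should change the mix to 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. This steers insertion towards G and weakens the stall bands. Some will survive, so she also needs a lane with no terminator.

To identify the adduct, she should add a fifth sequencing reaction containing 112.5 µM 3,7-dideaza-ddATP. At her pH of 7.0, protonation makes this analogue discriminate against T while still pairing with MfC. If it gives bands at template T, she should use less. The probe should go into binding assays only if the analogue band lies within the recognition site and clearly exceeds the terminator-free background.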